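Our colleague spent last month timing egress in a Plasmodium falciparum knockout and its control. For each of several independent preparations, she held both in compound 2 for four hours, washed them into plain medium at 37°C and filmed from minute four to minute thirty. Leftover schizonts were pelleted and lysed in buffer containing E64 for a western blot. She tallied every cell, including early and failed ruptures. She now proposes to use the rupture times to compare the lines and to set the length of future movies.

Her proposal is sound. E64 is a concern for timing when living schizonts are exposed to it as they approach egress. In that setting it can make vacuole rupture and poration take about twice as long and may blur differences between lines. Not all laboratories see this, so check treated against untreated cells if you ever film with it.

Here the E64 was in the lysis buffer, and the cells on the microscope were in plain medium. It cannot have affected their timing, so there is nothing to correct or repeat.

She should go ahead and compare the lines within each preparation, treating preparations as the replicates. Cells that had burst by the first frame stay in as rupturing at or before minute four, and the unruptured fraction is reported for each line. Future movies should cover the slower line's distribution with a few minutes to spare, running beyond thirty minutes if ruptures were still accumulating when she stopped recording.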